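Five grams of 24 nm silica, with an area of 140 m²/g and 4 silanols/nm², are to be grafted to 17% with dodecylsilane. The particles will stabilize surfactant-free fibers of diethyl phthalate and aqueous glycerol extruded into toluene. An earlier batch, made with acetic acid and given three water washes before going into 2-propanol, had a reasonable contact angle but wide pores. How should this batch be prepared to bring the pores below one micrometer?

The surface has two properties to set. The first is chain coverage. Five grams provide 700 m², or 2.8 × 10²¹ silanols. Multiplying by 0.17 and dividing by Avogadro's number gives 0.79 mmol of silane, to be grafted in ethanol, water and acetic acid at 70 °C.

The second is ionization of the remaining silanols. Washing three times only reaches about pH 3, leaving them mostly protonated, and this history persists in alcohol. Contact angles hardly reveal it. Although low charge should seemingly ease adsorption, more ionized particles yield pores about a tenth as wide.

It follows that the washed aqueous dispersion should be titrated with 0.1 M NaOH to pH 7–8, starting with 7 for this coverage. Stay well below 10, above which silica dissolves. Then exchange twice into 2-propanol, reaching 30–40 wt%, and extrude a near-critical precursor containing 16 wt% particles.

The direction of this effect is known from practice, without a proven explanation. Check that mobility becomes more negative, and compare center-to-edge pore sizes at neighboring pH and grafting values.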